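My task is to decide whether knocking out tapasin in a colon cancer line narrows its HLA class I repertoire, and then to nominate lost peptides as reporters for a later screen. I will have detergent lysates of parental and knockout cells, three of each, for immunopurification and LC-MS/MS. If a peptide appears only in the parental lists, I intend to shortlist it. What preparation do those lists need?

Ordinarily I would desalt on C18, but it carries over detergents and polymers that suppress peptide signal, so my "lost" peptides could simply be hidden. Hydrophilic interaction tips of polyhydroxyethyl aspartamide (PHEA) remove these contaminants, roughly tripling identifications in heavily contaminated cell-line samples. I will load in 90% acetonitrile with 20 mM ammonium formate, pH 3, wash with 100 µl of the same, and elute twice with 100 µl of 50% acetonitrile, 0.2% acetic acid. All six samples go through PHEA before I shortlist any reporter.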